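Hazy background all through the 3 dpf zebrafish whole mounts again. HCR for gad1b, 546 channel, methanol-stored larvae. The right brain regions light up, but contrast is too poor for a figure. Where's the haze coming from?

Most likely it is larval autofluorescence, which is substantial in the 546 channel, with retained hairpins next on the list. To separate the causes, run a few siblings with neither probes nor hairpins, with hairpins only, and with the full stain, then image them at identical settings.

- If unstained larvae are hazy, it is autofluorescence. Move gad1b to 647, keeping the same probes and amplifier type. Fix new larvae in fresh 4% PFA for no more than 24 hours at 4°C, and keep methanol stocks at −20°C.
- If haze appears with hairpins alone, they are being trapped. Snap-cool them separately, halve them to 30 nM each, and wash four or five times for 30 minutes in 5× SSCT with rocking, then overnight at 4°C.
- If only the full stain is hazy, probe is being retained. Reduce it two- to fourfold and do four 15 minute probe washes at a true 37°C with prewarmed buffer.

Check single confocal slices too. If they look clean, the haze is accumulating in the projection, so use a pinhole of one Airy unit and project only the relevant planes.

Your current larvae may still make the figure. Wash them overnight, step them into about 80% glycerol to reduce scatter, and mount them with the dorsal head against the coverslip.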